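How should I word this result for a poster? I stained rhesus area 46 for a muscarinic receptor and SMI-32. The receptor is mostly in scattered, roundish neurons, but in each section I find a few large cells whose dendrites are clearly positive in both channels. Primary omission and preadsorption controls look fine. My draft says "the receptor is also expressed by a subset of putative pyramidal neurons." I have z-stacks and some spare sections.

**Accepted answer:** People commonly equate SMI-32 overlap with pyramidal identity, but the antibody also labels dendrites of some large multipolar neurons that are probably interneurons. Your few cells could all be of that kind, and your controls would look just as good. Even "putative" claims too much. For now, write "large SMI-32-positive neurons of undetermined type."

Two checks matter most. Open your stacks and follow each double-labeled dendrite to its cell body. You need a pyramidal soma with a dominant apical dendrite running toward the pia. Several similar dendrites spreading outward mean multipolar, and loose fragments don't count.

Then stain spare area 46 sections for the receptor plus neurogranin or CaMKIIα. Keep the receptor protocol unchanged and make sure the large cells remain visible.

Pyramidal shape plus overlap earns "pyramidal." Multipolar shape without overlap earns "multipolar neurons, probably interneurons," and a mismatch stays unresolved. Don't say "GABAergic" without direct labeling, such as GAD67. The evidence behind this caution is thin, and your receptor may really be in pyramidal cells, so let your sections decide.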